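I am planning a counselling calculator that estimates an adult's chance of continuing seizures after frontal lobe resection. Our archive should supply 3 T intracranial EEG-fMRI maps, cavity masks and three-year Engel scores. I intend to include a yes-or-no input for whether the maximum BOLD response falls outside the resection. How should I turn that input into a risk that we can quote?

Replace the yes-or-no input with one that distinguishes "no significant cluster resected" from "only a weaker cluster resected". The former points to poor outcome, while the latter often accompanies a good one. Merged, they would make about four in ten failure forecasts wrong.

Build the input from positive responses at z > 3.1 and cluster P < 0.01. Admit a map only when its top two cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1, which will exclude about half.

Estimate the association solely from maps with the maximum inside the cavity and maps with every cluster untouched, applying Fisher's exact test to Engel I–II versus III–IV. Have the input return "indeterminate" for weaker-cluster resections and, separately, for resections that clip the main cluster within 2 cm of its spared peak. Removing the maximum should promise only about even odds.

Other groups' results are mixed, so examine both spared-maximum categories in your archive, using each patient once and noting cavity size. Because the evidence is retrospective, keep the calculator out of consultations until you have validated it for individuals.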